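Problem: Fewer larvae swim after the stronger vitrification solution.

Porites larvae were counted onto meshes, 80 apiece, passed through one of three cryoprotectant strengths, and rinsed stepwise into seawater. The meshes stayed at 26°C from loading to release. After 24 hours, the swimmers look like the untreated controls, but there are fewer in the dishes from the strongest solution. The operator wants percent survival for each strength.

Response: Divide swimmers by larvae loaded, as usual.

That calculation becomes doubtful when coral larvae have been vitrified and warmed, because they can apparently crack into pieces that each pass for a small larva. Volumes must then be compared with controls before swimmers are equated with survivors. These larvae, however, stayed at 26°C throughout. They never underwent the cooling and warming associated with that cracking, so there is no reason to add a volume survey to this assay.

In each dish, count the normally shaped larvae making forward progress, omitting any that lie still or rotate on the spot. Calculate survival as 100 × swimmers/80. Score the untreated dishes by the same rule, and report the mean and spread across meshes for each strength.

A consistent drop at the highest strength indicates injury from the exposure, such as chemical toxicity or osmotic stress. Try a shorter exposure, gentler addition and rinsing steps, or a weaker solution, and score the next run in the same way.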